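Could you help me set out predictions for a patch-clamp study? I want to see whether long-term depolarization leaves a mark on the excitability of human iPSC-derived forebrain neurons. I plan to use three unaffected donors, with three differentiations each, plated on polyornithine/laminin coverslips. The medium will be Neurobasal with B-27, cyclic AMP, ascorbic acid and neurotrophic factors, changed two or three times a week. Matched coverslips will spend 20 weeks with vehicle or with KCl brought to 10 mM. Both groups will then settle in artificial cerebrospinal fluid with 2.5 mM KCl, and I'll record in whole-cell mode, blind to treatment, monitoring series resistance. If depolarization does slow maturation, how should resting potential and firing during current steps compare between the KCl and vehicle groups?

The dose is the detail to notice. Neurobasal already contains about 5 mM potassium, so reaching 10 mM shifts the potassium equilibrium potential by roughly 17 mV, and the membrane potential by less. Could 20 weeks of that kill enough cells to mimic delayed maturation? That would take sustained calcium overload or osmotic stress, and neither is likely with mild depolarization and only about 10 mOsm added. Some neurons are routinely kept in 25 mM potassium to improve their survival, so toxicity should not drive your comparison.

Both groups will equilibrate in 2.5 mM KCl, which removes the direct depolarization and leaves the lasting changes. If maturation is slowed, KCl-treated neurons should have a less negative resting potential than vehicle neurons. During current steps, more should give no spike, an abortive spike or a single spike, and fewer should sustain trains. Their spikes should be smaller and broader, with lower maximum firing rates and earlier depolarization block. They may still reach threshold with less current, because immature cells have higher input resistance.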